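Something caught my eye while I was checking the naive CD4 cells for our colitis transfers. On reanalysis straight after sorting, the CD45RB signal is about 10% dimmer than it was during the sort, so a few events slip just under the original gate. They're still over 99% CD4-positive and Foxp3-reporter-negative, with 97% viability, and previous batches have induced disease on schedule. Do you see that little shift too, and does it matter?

A drop that small is common on reanalysis, and it doesn't matter here. A little photobleaching and antibody loss can dim sorted cells, and ordinary measurement variation means that some cells collected just above a gate will fall just below it on a second pass. They haven't become CD45RB-low cells.

The main concern in this model is contaminating Tregs, and your reporter check covers that. With that purity, 97% viability and previous batches inducing disease on schedule, go ahead with the transfer and leave the sort gate where it is. For your purity records, use a slightly more generous CD45RB reanalysis gate and keep it consistent between batches.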